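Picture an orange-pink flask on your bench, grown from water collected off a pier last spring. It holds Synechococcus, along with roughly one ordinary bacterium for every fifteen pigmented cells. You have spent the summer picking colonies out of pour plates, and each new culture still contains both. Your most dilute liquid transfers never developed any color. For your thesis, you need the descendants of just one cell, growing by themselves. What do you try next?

Put a 0.2 micrometer filter between your cells and soft agar containing live helper bacteria. The helpers supply the chemical support that was missing from your dilute tubes, yet they cannot cross. Now spot roughly one cyanobacterium per droplet on top, and let every droplet dry completely. That strands the contaminants, which probably swam to your colonies in the pour plates. A month or so later, count. If sixty deposited cells yield around sixty colonies, you have good grounds for believing each had one founder. Pick plenty, and keep those that broth tests and staining show to be clean.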